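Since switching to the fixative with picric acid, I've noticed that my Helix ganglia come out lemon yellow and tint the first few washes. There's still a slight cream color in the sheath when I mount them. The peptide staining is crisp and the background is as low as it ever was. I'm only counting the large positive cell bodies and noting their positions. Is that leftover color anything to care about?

No, that's just a little residual picric acid, which stains proteins yellow and lingers in the sheath. With crisp staining and low background, it won't affect the counts or positions of large cell bodies, so carry on mounting them as you are.

Just collect the fixative and the first yellow washes as chemical waste, and keep any solid picric acid wet and the bottle threads clean, since it is explosive when dry.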